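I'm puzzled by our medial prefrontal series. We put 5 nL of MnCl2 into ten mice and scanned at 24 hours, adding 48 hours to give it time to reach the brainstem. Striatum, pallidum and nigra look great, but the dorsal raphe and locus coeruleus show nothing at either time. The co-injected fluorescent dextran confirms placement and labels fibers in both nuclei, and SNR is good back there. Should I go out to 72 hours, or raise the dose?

I'd scan earlier, at about 6 hours, before raising the dose, and I wouldn't go to 72. Manganese travels along axons at a few millimeters per hour, so it should reach the mouse brainstem within a few hours.

There are three explanations worth considering, likeliest first.

1. You missed an early peak. A 5 nL injection site largely empties within a day, so direct targets such as locus coeruleus can enhance by 6 hours and fade by 24. Pallidum and nigra keep gaining, probably because the heavily loaded striatum goes on supplying them, so they are a poor guide to brainstem timing. The raphe may fade early too, though that is less certain.

2. Too little manganese accumulates there. Your dextran shows that the pathway is there, but fluorescence detects far sparser input than MRI can. These projections are thin compared with the corticostriatal one, and pallidum and nigra are especially good at retaining manganese. Compare fiber density in your sections with that in striatum. If it is sparse, you may be near the detection limit.

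3. The signal is being averaged away. Locus coeruleus is only a few voxels wide at 100 µm, much of its prefrontal input ends on surrounding dendrites, and both nuclei border CSF. Draw small regions guided by the dextran, register the brainstem separately, and compare unsmoothed data with baseline.

Do that reanalysis now, since it costs no animals, and see whether the injection site had faded by 24 hours. Then scan three or four mice at the same dose, at baseline, 30 minutes, 6 and 24 hours, with T1 mapping if you can keep adequate resolution. Measure enhancement against the 30 minute scan to discount early diffusion, and inspect neighboring CSF and tissue for spillover. Check the periaqueductal gray too, as it receives strong prefrontal input and tells you whether manganese is reaching that level. Early enhancement that fades points to timing, while a bright periaqueductal gray beside blank nuclei at 6 hours points to sensitivity.

If they stay blank, try 10 nL at the same concentration, injected slowly, and check for spread and tissue damage, since injured neurons transport less. Should that fail, use an anterograde AAV tracer or quantify your dextran for these two nuclei, and keep MRI for the basal ganglia. Report them as having no detectable enhancement at the times scanned despite confirmed projections.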